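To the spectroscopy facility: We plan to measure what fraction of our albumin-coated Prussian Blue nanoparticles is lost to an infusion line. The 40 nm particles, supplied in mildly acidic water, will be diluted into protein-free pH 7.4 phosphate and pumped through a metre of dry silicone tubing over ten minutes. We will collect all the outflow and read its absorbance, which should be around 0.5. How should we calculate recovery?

Detector saturation is the usual concern with so strong a pigment, but an absorbance of 0.5 is comfortably within range.

What catches our attention is that you will never measure the retained material itself. You will infer it from missing signal, and whatever else reduces that signal along the way gets added to the answer. Microbiologists face this when they estimate bacterial polysaccharide from the removal of Congo red: gentamicin in the medium can precipitate the dye, mimicking binding.

In your case, the tubing would take the blame for something the buffer does. Within seconds of going from water to pH 7.4, these particles' peak moves from about 706 to 685 nm and loses roughly a fifth of its height. The change reverses with acid and involves no decomposition. If you defined the dose from stock in water, a line that delivered everything would appear to deliver about 80%.

Define 100% using the buffered suspension itself. Blank with particle-free buffer at the working temperature, mix in the stock, and read a portion at 685–690 nm within a minute. Pump the rest straight away, then read the outflow at the same wavelength and check that its pH is unchanged. Recovery is 100 times the outflow absorbance divided by that initial buffer reading, taken afresh for every run.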